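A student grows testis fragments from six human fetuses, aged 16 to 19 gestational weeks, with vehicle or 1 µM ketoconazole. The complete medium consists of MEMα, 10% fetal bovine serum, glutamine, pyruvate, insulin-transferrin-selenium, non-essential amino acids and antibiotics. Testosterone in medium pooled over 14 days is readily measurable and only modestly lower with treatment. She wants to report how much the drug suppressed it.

1. How do these measurements arise? Leydig cells release testosterone even without stimulation, and ketoconazole partly blocks its synthesis. Each pool reflects two weeks of secretion.

2. Could hormonal stimulation be concealing a larger fall? That concern arises when hCG is added to the medium, although findings differ among laboratories and anyone adding it should test the drug with and without it. Her recipe includes neither hCG nor LH, so it does not apply.

3. How should she proceed? She should calculate 100 × (1 − treated/matched vehicle mean), run the usual test paired by fetus, and report the reduction as measured.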